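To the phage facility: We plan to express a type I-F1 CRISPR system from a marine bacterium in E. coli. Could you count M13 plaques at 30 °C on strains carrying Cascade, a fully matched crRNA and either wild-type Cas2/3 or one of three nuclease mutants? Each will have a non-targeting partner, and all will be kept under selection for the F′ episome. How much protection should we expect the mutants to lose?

Reply: Loss of the episome, which M13 needs for entry, is the usual source of false resistance, but your selection covers that.

Our concern is that you disable one component and record only the final outcome. If something else can deliver that outcome, the component will seem not to matter. Cell biologists meet this with annexin A2, which two proteases clip to almost the same size, so that inhibiting either leaves a similar band on the blot.

Your mutants all retain Cascade, which binds the target before anything is cut. In one characterised I-F1 system, Cascade suppresses M13 with no Cas2/3 present. We suspect yours may too, in which case even dead mutants could lose no protection, and you would wrongly call them active.

Please first send four strains: targeting crRNA alone, with Cas2/3, with Cascade, and with both. If protection requires Cas2/3, plaques will serve. If Cascade alone matches the complete system, they say nothing about your mutants. In that event, transform each strain with a multicopy plasmid bearing the protospacer and PAM, and separately with a non-target plasmid. Divide non-target by target colonies per microgram, in at least three independent experiments. Cascade may partly interfere here as well, so credit each mutant only with what it adds above the Cascade-only strain.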